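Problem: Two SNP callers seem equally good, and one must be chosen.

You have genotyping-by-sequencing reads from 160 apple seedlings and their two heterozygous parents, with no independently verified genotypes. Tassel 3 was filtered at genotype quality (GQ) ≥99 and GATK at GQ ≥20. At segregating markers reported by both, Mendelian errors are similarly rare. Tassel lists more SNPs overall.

Score each caller's entire output. Overcalled heterozygotes turn monomorphic sites into spurious SNPs, potentially tens of times more in one caller despite strict GQ, and shared segregating markers hide this.

Classify well-covered sites by heterozygote fraction (Ho) and minor allele frequency (MAF), then count errors separately:

| Site | Cross | Errors |
|---|---|---|
| Ho <0.2 | AA×AA | All calls carrying the minor allele |
| Ho 0.2–0.8, MAF ≤0.37 | AA×Aa | Minor homozygotes, inconsistent parents |
| Ho 0.2–0.8, MAF >0.37 | Aa×Aa | Homozygous parents |
| Ho >0.8 | AA×aa | Homozygous progeny, heterozygous parents |

Vary GQ and compare callers at equal numbers of calls in the middle two classes, watching AA×AA errors especially.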